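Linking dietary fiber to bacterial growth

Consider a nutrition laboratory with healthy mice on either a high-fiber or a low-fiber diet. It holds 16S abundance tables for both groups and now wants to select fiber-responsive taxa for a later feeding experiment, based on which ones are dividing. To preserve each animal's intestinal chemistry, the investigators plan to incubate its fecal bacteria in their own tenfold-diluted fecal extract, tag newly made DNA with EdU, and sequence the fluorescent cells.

The diet comparison depends first on having a medium in which cells label. Diluted fecal supernatant alone yields essentially no positive cells in three hours, probably because it cannot support replication. Both groups would sit near background, inviting the false conclusion that fiber makes no difference.

Begin instead with equal volumes of supernatant and reduced brain heart infusion broth containing hemin. This retains some fecal chemistry while labeling about as well as pure broth. Because the ratio rests on limited work in healthy mice, check it on each diet using 0, 25, 50, 75 and 100% broth. Adopt the lowest proportion that approaches pure broth in both groups.

Incubate washed cells anaerobically with 20 µM EdU for three hours at 37°C, then fix, click and counterstain. Set the positive gate with a clicked no-EdU control. Sequence the sorted positives and measure their enrichment against the same animal's whole incubated community.

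The selected taxa will differ between diets in replication potential under these conditions. Broth favors fast growers, so whether those taxa divide faster in the gut remains a separate question.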